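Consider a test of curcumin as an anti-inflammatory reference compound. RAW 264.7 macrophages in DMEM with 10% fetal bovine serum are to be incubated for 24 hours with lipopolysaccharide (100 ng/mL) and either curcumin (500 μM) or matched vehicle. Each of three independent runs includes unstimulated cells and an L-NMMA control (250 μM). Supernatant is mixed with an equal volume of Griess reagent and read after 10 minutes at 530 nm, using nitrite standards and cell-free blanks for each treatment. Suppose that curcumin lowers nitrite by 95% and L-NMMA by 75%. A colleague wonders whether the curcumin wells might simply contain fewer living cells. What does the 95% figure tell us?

I start with what 500 μM curcumin does to a macrophage besides dampening inflammatory signalling. It reacts with protein thiols, perturbs membranes and damages mitochondria, and over 24 hours RAW 264.7 cells typically begin dying at roughly a few tens of micromolar. Serum binding, degradation and precipitation reduce the free concentration, but that toxic range already applies in serum-containing medium, and this dose is about ten times higher or more. Cells killed in the first hours never make much inducible nitric oxide synthase, so death alone could explain the whole drop.

Could the readout mislead me too? Curcumin is coloured and its precipitate scatters light, but it absorbs weakly at 530 nm in acidic Griess reagent, and the treatment blanks cover most of that background, along with phenol red. They would miss loss of nitrite or impaired colour development, which a nitrite spike would reveal, though I expect those to be secondary. The solvent could stress cells, but the matched vehicle accounts for that. L-NMMA shows that the signal depends on nitric oxide synthase, while telling me nothing about survival in the curcumin wells.

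So I think the colleague is very probably right. The 95% most likely reflects extensive cell death, and it establishes neither anti-inflammatory activity nor superiority to L-NMMA. I would repeat at about 1–20 μM and measure viability in the same LPS-treated wells, using washed-cell ATP or live-cell counts because curcumin can disturb colorimetric assays. I would interpret nitrite suppression only where viability stays above roughly 90% of vehicle.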